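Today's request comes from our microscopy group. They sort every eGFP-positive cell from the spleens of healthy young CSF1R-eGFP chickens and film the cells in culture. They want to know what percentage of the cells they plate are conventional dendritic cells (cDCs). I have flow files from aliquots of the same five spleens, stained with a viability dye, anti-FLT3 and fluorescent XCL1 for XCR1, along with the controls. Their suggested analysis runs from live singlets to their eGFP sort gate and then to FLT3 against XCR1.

First I need to be clear about which population the answer describes. Starting with eGFP causes trouble when someone wants all the cDCs in a spleen. Something like one in five is reporter-negative or low, even with ordinary surface CSF1R, and for a total I would gate FLT3 against XCR1 on every live singlet.

Here, only eGFP-positive cells go into the dish. A cDC outside the sort gate is never plated, so it belongs in neither my numerator nor my denominator. Their suggested order answers their question, and I will follow it.

I will select live singlets, apply the same eGFP gate that they sort with, and find the FLT3-high XCR1-positive cluster inside it. The fluorescence-minus-one control gives me the XCR1 cutoff, and staying with the bright FLT3 cluster keeps out the weakly stained macrophage-like cells. Each bird's result is 100 × cluster events ÷ live eGFP-positive singlet events. I will head the column "cDCs as a percentage of eGFP-positive splenocytes" and send it over.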